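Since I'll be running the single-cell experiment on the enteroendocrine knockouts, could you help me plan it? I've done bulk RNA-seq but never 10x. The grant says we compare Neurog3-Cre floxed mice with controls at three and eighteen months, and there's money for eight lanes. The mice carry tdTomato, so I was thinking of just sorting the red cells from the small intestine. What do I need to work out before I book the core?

Sorting red cells is reasonable, but first check what is red at each age. Neurog3-Cre also labels some goblet and Paneth cells and occasional whole crypts, and your knockout may change that mix. A constitutive intestinal knockout can also lose cell type specificity with age, possibly because recombined crypts accumulate. Yours may not, but stain young and old sections from both genotypes for chromogranin A, MUC2 and lysozyme, and count fully red crypts. If they increase, add an enrichment marker such as CD24 to the sort. Then settle the following.

- Controls must carry Cre and tdTomato with a wild-type target gene, since Cre-negative littermates have nothing to sort. Check blood glucose too, because this Cre hits islets.
- Start ageing mice now, with 30% spare plus a few for staining, and breed the young group later so both ages are harvested together.
- Mice are your replicates. I'd use four per group, balanced for sex, with two hashtagged mice per lane and every group represented each day. Analyse by pseudobulk within each cell type.
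- Enteroendocrine cells are about 1% of the epithelium and vary by region, so fix the segment. Pilot EDTA stripping, brief TrypLE digestion and sorting with DAPI and a 100 µm nozzle, aiming for over 85% viability.
- Target 5,000 recovered cells per mouse, including 10 to 20% EpCAM-positive, tdTomato-negative cells for context. Record the red percentage first, because sorting hides cell loss.

Ask the core about minimum input, immediate loading and whether the budget covers 40,000 reads per cell. Test hashtags in the pilot, as gut epithelium can label unevenly, with on-chip multiplexing as your fallback. Confirm deletion by PCR on sorted cells, since 3′ reads may miss the floxed exon.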